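A hasty reader of an antibody map concludes that an empty site drew no response. But to image antibody fragments on an influenza protein, you first purify the complexes, and weak binders possibly drop off along the way. A site that vaccination boosted can look bare.

Now take proteins made in a cell extract and unfolded in urea to speed their entry into mitochondria. Those with strong targeting sequences can enter less well afterwards, probably because the treatment also removes helpers from the extract. In both cases, something we apparently took away is scored as something nature never supplied.

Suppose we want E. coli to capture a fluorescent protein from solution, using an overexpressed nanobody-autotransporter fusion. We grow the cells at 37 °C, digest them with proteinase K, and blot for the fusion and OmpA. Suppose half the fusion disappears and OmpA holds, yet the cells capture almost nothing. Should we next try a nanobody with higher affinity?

Notice that our belief in a surface nanobody rests on what vanished during a treatment. Treatments can remove more than we intend, starting with whatever is least protected. Our protease corresponds to the purification or the urea, and fusion inside the cell to the lost binders or helpers. The mechanism differs, though. A difficult fusion can weaken the envelope and admit the enzyme, so missing internal protein gets counted as displayed. We could spend months improving a nanobody that never meets its target.

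So locate it first. OmpA, possibly sheltered by its anchoring, can stay about 90% intact while the soluble periplasmic protein SurA falls by nearly half. Probe the same mock and digested samples for SurA. If the fusion falls no further than SurA, display hasn't been shown. If SurA loss is heavy, try weaker induction or an hour's digestion on ice. Accept only a clear excess of fusion loss, and confirm it by staining unpermeabilized cells before changing the nanobody.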